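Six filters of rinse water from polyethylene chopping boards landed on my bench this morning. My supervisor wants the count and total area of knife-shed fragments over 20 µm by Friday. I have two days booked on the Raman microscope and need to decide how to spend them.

The tempting route is a fast map followed by clustering. But feeble spectra, especially along edges, would stay unlabelled, possibly costing me half the fragments and most of the area.

Instead, I'll outline separated particles in darkfield images and verify the outlines against fields I mark myself. Each particle gets about 20 s of Raman near its centre, staying on the material for curled shavings. I'll count the polyethylene matches and add their image areas.

Reports on this bias conflict, so I'll also map one patch and see how much it recovers.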